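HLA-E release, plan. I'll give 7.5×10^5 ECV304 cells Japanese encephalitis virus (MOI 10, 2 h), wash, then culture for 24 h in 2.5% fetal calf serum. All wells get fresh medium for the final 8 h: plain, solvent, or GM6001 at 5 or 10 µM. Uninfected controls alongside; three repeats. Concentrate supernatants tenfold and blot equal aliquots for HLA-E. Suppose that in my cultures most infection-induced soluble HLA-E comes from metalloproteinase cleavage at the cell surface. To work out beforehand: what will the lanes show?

The infected plain and solvent lanes should show strong soluble HLA-E bands of similar intensity. The band should be clearly weaker with 5 µM GM6001, and as weak or weaker with 10 µM, probably without disappearing. Uninfected lanes should be faint or blank. The cleaved form should run at roughly 37 kDa, below the full-length heavy chain at roughly 42–45 kDa.

GM6001 binds the catalytic zinc of matrix metalloproteinases and many ADAM sheddases, and it reaches these surface enzymes quickly. Changing the medium removes the HLA-E released earlier, so every lane reports only the final 8 h, when the inhibitor is present in the treated wells. If most induced release comes from cleavage, much of that signal should be lost. The two doses may look alike if 5 µM is already near maximal. A residual band would reflect incomplete inhibition or other routes of release, such as vesicles and damaged cells.

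Could GM6001 instead weaken the band by suppressing the virus or killing cells? It would have to remove much of the stimulus, or many of the cells, within those 8 h. At MOI 10, infection of susceptible cells is established at the outset and does not depend on further spread. Entry and most of the infection period are over before the drug arrives. The viral protease, NS2B–NS3, is a serine protease and is not a target of this inhibitor. Cultured cells also generally tolerate 5–10 µM GM6001 for much longer than 8 h, and the solvent lane covers any vehicle effect. Neither indirect route is a plausible source of a large drop.

Across the three repeats, the expected order is infected plain ≈ infected solvent > 5 µM ≥ 10 µM ≥ uninfected, with the reduction reflecting blocked metalloproteinase shedding.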